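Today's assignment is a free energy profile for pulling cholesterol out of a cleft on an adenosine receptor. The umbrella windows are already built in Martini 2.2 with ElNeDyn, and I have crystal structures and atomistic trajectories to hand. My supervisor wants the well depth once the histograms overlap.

Overlap cannot tell me whether the cleft is intact. The network holds only the backbone, so a buried side chain could swing into the membrane and change the well depth. I'll compare each bulky lining residue's tip-to-core distance with the bead-mapped crystal structure in every window. If one stays out although the crystals and atomistic runs keep it in, I'll reset it and restrain that distance in all windows, production included. The others stay free. Comparing profiles with and without the restraint will give me the error's sign and size.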